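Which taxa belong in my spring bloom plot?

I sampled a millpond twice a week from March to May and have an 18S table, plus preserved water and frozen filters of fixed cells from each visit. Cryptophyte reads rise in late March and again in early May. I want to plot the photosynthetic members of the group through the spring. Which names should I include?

Most people exclude CRY1 and Goniomonas and keep the rest, but plastid-free cryptophytes, sometimes very numerous, seem to be assigned to photosynthetic genera as well. Either of your peaks could contain them.

Make the plot from your fixed cells instead. Label the filters by CARD-FISH with a general cryptophyte probe, counterstain with DAPI, and inspect each positive cell for chloroplast fluorescence, confirming that known phototrophs still glow. Plot (positive cells with chloroplasts ÷ all eukaryotes counted) × eukaryotes per milliliter. Evidence on how widespread the problem is remains thin, so tally your colorless cells too.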